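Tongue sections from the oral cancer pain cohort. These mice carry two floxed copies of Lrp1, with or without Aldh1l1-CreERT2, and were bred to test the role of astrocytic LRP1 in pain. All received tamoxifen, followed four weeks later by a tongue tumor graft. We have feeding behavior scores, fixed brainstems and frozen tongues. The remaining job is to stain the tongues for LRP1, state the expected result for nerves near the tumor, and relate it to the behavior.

1. Treat the tongue nerves as a likely site of deletion, and expect less Schwann cell LRP1 in Cre-positive mice. Although the line is known for targeting astrocytes, Aldh1l1 is found in S100-positive Schwann cells of tumor-bearing tongue, and the driver can significantly lower a floxed protein in tongue nerves. These nerves cannot serve as an unrecombined control.

2. Check the driver in this cohort by co-staining for Aldh1l1 and S100. The evidence rests on staining for one protein and does not establish the size of the loss. If reporter mice are available, score the fraction of SOX10-positive nerve cells labeled, because Aldh1l1 protein does not prove Cre activity.

3. Identify which cells supply the LRP1 signal, since axonal and vascular contributions should persist. Estimate the fraction remaining as 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share of signal, r is the fraction of those cells losing both alleles, t is time since deletion and h is protein half-life. If f and r were each one half, about three quarters would remain even after full turnover. A modest drop can therefore reflect real deletion.

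4. Draw nerve outlines from neurofilament and the glial mask from S100. Choosing bundles by LRP1 would omit those that lost the most. Subtract background, average within each mouse, and compare with the tamoxifen-treated Cre-negative littermates.

5. If the groups look alike, verify induction in brainstem and test for the recombined allele in nerve. Persistent protein or signal from other cells can hide a deletion.

6. Report any feeding difference without assigning it to astrocytes. Schwann cells, trigeminal ganglion glia and other Aldh1l1-expressing tissues such as liver are also candidates. Separating them takes a second driver or a local manipulation.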